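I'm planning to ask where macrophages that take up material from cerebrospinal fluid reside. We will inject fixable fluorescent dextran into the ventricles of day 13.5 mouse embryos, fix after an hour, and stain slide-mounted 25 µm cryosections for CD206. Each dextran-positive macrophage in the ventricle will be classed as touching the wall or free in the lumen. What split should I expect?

You would be treating the final location of an unenclosed cell as its original one. When something is held only by contact with a surface, moving liquid can release it and set it down elsewhere. People who print gene-delivery vectors in tiny islands meet a similar difficulty. Rinsing can increase contamination between neighbouring islands, possibly by sweeping vector or loosely attached cells across.

Your wall is the island of origin, and the glass within the lumen is somewhere to land. Expect too few attached macrophages and an inflated free fraction, by an amount I can't predict. You might conclude that drifting cells do most of the uptake, although most intraventricular macrophages adhere to the wall in living embryos.

Cryosectioning and its associated handling both remove and relocate these cells, so change the preparation. Embed the brain in agarose without opening the ventricles and cut vibratome slices about 500 µm thick. With as little rinsing as possible, embed each slice again by dropping agarose on it. Set the gel under a coverslip, lift that off, and immunostain. Density and position then stay near their in vivo state. The injection itself can also dislodge these cells, so inject only one lateral ventricle and score attached and free cells separately in the opposite hemisphere, using confocal stacks that avoid the cut faces.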